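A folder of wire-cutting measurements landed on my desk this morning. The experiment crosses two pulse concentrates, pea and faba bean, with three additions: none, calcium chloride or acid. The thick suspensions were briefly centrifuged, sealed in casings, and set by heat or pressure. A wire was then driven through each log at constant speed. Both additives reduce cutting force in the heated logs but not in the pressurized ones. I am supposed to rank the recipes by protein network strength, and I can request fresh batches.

A quick ranking by cutting force could label a sound network as weak simply because the log is full of holes. A wire breaks the gel, so it responds to defects just as crushing does. Either additive can weakly gel the suspension and keep air in through the spin. Heat then coarsens the bubbles while pressure shrinks them. Replication won't help me, because the bias repeats with the recipe.

First I'll test fresh suspensions in oscillation. A loss modulus divided by storage modulus below one will flag those likely to hold air.

Next come the measurements that matter most. I'll run a strain sweep on the set gels with a roughened plate, then compare the storage modulus, G′, at 1 rad/s in the linear range. I'll photograph whole cross-sections from every treatment, since an electron micrograph covers too little. Alongside the wire test, I'll compress matching cores twice for hardness and cohesiveness, the second force area over the first.

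Where the forces and G′ rise together, I have support for reinforcement. Where the forces and cohesiveness drop, G′ holds and voids grow, I'll suspect defects. Where the forces and G′ drop in solid logs, a weaker network is plausible.

If voids differ, I'll request batches degassed before the additive is gently stirred in, with gentle remixing after centrifugation. That control hasn't been validated, and coarse aggregation could also lower the force, so I need to see whether fewer voids really bring recovery.

I'll also record pH, which calcium chloride lowers, and include a pH-matched control to isolate calcium's effect. I'll weigh the free liquid in each casing, especially after pressure. Losing a mass fraction s can raise protein concentration from c to as much as c/(1 − s), adding firmness by itself.

My network ranking will rest on G′ read alongside the photographs, with cutting force reported as product texture.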